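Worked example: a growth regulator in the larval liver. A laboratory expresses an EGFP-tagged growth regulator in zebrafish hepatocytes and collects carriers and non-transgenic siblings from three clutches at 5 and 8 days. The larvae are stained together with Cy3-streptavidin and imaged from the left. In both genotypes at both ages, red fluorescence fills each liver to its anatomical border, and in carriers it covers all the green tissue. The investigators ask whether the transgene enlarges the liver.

The stain reaches the edge of the liver in every group at every age, and this settles the choice of label. Streptavidin binds endogenous biotin, so a transgene that disturbs hepatocytes can sometimes abolish staining in carriers alone. UHRF1 overexpression does so between days 5 and 7. Such carriers must be outlined by another label, usually EGFP checked against the stain at an earlier age. Here no liver tissue goes unstained, and Cy3 should be used for all the larvae.

The measurement proceeds in the ordinary way.

1. Calibrate the images in micrometers, and confirm that each shows a true lateral view with the entire left lobe in the frame. Apply the same rules for damaged or tilted specimens to both genotypes.
2. Export the Cy3 channel under coded filenames. Withholding the green channel keeps the person tracing from recognizing carriers by their fluorescence.
3. Outline the left lobe in each image, leaving out gut and yolk. Use one boundary rule throughout, and record one area per larva.
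4. Decode the files and plot the individual areas by genotype, age and clutch. This shows whether a difference recurs across clutches or rests on just one.
5. Compare carriers with siblings at each age. A convenient approach is to fit the natural logarithm of area with genotype and clutch as factors. If b is the coefficient for carriers relative to siblings, exp(b) is their ratio of geometric mean areas. Exponentiate the confidence limits in the same way.
6. Report each ratio with its interval and the numbers of larvae and clutches. State that Cy3-streptavidin labeled the whole liver and defined every outline.

A ratio whose interval lies above one supports enlargement at that age. The result should be described as projected left-lobe area, since a side view does not measure the volume of the organ.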